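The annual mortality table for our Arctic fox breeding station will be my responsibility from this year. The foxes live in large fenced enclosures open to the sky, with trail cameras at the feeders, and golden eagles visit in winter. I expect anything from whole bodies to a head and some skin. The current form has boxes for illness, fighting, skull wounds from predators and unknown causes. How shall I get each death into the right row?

The predator box worries me most. Eagles are reported to puncture the skulls of hoofed animals and other foxes, but some captive Arctic foxes killed by golden eagles are punctured only further back, over the neck and shoulders. Our form could push those deaths into another row year after year.

I will start with speed. Birds can eat most of a fox in around four hours, so whoever finds one should collect it immediately, photograph the surrounding snow and pull the camera cards.

At the bench, I will note whether the jaws are shut before opening them. Even a remnant deserves this, because some eagle kills still have feathers in the mouth when little else is left. I will package those separately and get them identified.

After examining the skull, I will skin the back of the neck and both shoulders, mapping each puncture and any trauma around it. Those holes are most likely from talons at the kill. Then I will finish the ordinary post mortem on whatever remains.

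For classification, I will rely on wounds, tracks and pictures. Feathers get a notes column and a second look through the images. It is tempting to imagine the fox biting back, but that has not been shown, and I do not know how often a merely scavenged fox ends up with feathers there. Severed ribs, reportedly left by feeding eagles, will not decide a row either. Nor will I dismiss an eagle for lack of feathers, or because a cleanly picked head and skin bear no marks.

Our freezer might help me judge the feathers. I would need independently confirmed eagle kills and foxes that died otherwise before eagles fed on them. Only if I have both, and eagle feathers appear solely in the kills, will I count them as corroboration.

I will revise the form now to include mouth, neck and shoulder findings, and deaths with feathers as their only evidence will go under unknown.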